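A perception researcher would naturally assume that better accuracy at judging a flashed digit's meaning than its shape reveals better processing. But the masking pattern hides some digits more thoroughly. If those share an answer, seeing nothing probably becomes a useful clue. More generally, a score can change through a side property of the material being scored.

Exercise

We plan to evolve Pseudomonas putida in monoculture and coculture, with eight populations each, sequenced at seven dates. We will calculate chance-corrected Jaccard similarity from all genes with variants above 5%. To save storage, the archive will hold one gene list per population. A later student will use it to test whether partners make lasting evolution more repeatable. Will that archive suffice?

Solution

The lists blend the property of interest with a side property, and once blended, their effects cannot be separated. Similarity corresponds to accuracy, and the number of fleeting mutations to digit visibility. Here the side property lowers the score.

Imagine two populations with twelve persistently mutated genes each, six shared. Their similarity is 6/18, or 0.33. Give each six private genes hit on only one date, and it becomes 6/30, or 0.20. If monocultures have more such genes, the student could wrongly credit partners with making lasting evolution repeatable. A 5% cutoff passes brief peaks, and chance overlap is far smaller than this gap.

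The archive must therefore keep each mutation's identity, population, date and frequency. Gene-level records would confuse separate transients with one lasting mutation. The student should compare treatments using all mutations and then only those detected at least twice, permute population labels for each test, and report both, drawing conclusions about lasting evolution from the second.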